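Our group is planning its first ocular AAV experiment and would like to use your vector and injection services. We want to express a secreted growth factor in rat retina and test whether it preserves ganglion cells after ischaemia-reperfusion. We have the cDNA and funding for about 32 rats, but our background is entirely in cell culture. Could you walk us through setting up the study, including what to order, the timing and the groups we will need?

I'd use intravitreal AAV2, which transduces ganglion cells well, and inject four weeks before ischaemia.

1. Confirm secretion and activity in culture. Keep the signal peptide, and keep the whole genome within about 4.7 kb.
2. Order AAV2 carrying your cDNA under a CAG promoter, plus a matched noncoding control. About 100 to 200 µL each at 10^12 vg/mL or above is ample. Allow roughly two months, and start ethical approval now.
3. Use eight young adult rats for a pilot: four to confirm retinal expression by ELISA, and four to establish the injury, aiming for about 50% cell loss.
4. Randomise the remaining 24 to growth factor plus ischaemia (ten), control vector plus ischaemia (ten), and control vector plus sham (four). This will detect only fairly large effects.
5. Inject one eye with about 3 to 5 billion genomes in 3 to 5 µL.
6. Induce ischaemia by anterior chamber cannulation, typically at 110 mmHg for 60 minutes, with anaesthesia and analgesia. Confirm blanching and reperfusion, and maintain 37 °C, since cooling protects the retina.
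7. Collect retinas at 14 days and count RBPMS-positive cells on flatmounts, masked to group, with one value per rat.

Fellow eyes provide a useful reference, but cannot replace the vector control. Send us your cDNA map and rat strain to get started.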